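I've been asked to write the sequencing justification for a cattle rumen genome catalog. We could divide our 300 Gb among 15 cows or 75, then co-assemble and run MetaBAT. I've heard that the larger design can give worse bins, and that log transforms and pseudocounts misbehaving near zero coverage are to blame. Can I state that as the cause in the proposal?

No, I can offer it only as a candidate, alongside trouble with additional coverage dimensions at any depth. What I can assert is that MetaBAT, MaxBin and CONCOCT deteriorate in simulations as a fixed budget covers more samples, whereas a multinomial mixture of raw counts gains accuracy if species' abundance patterns differ. Since labs' findings conflict, I'll simulate both designs before we commit. I'll propose 15 contrasting cows, each with its own coverage profile, and specify the mixture should we need all 75.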